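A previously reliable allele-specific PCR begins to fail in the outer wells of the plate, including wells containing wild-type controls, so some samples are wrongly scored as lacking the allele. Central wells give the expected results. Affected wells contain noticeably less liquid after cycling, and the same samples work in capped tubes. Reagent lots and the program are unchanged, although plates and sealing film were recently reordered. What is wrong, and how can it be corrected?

The outer wells are losing water through a poor seal, most likely because the new film or plates don't suit each other or the cycler. Evaporation concentrates the salts and other reagents until the reaction fails, which looks like an absent allele.

Check these in order:

- The film may be wrong or poorly applied. Confirm that it is rated for PCR, then press it down with an applicator, especially around the perimeter.
- The plates may have a different height or rim, or warp when hot. Return to the previous type, or one approved for your cycler.
- Lid pressure may be too low for the new combination. Adjust it, add a compression pad if the cycler allows, and confirm that the lid is at about 105°C.

To find the culprit, cycle 20 µl of dyed water per well in each combination of old and new plates and film, then spin down and compare edge and centre volumes. Confirm the fix with wild-type DNA in the corners, edges and centre. If even the old combination leaks, have the lid serviced. Meanwhile, use capped tubes or strip caps.

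Retest every negative from outer wells since the reorder. Adding an internal control amplicon to each reaction will let you score future failures as "no result" instead of "allele absent".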